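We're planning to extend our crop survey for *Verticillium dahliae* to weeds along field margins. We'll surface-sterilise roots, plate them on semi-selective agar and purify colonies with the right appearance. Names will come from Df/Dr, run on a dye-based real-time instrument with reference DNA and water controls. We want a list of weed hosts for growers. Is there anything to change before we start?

You're taking a test into a new community and letting it alone say who is there. Specificity is only ever demonstrated against a finite list, so unfamiliar surroundings may hold other things that register. Mouse geneticists have a line for deleting genes in brown fat that looks exclusive across the obvious organs, yet also acts in a tiny brain structure that people rarely dissect.

The fungi in your weeds are that unvisited corner. Just one misnamed culture could put an innocent plant on your host list, and neither of your controls tests for that. I can't give you a rate for weeds or for your instrument. Running known *Gibellulopsis nigrescens* DNA should show whether the chief suspect amplifies under your conditions.

I single it out because it resembles *V. dahliae* and, in conventional Df/Dr PCR, often gives the same 490 bp product. *V. isaacii* and *V. longisporum* A1/D1 can also amplify, and the cause is unresolved. Keep your PCR as a presumptive screen, then sequence every positive with ITS1/ITS4. Build a bootstrapped tree from those reads and authenticated references for the ten *Verticillium* species, rooted on *G. nigrescens*. List a weed only when its isolate falls with *V. dahliae* and is negative in a controlled A1f/A1r test for *V. longisporum*.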